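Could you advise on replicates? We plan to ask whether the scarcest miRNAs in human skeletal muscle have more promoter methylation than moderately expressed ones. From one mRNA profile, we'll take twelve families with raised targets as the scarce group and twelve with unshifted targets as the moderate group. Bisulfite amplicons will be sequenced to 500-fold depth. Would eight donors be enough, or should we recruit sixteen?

Your power depends on how far apart the groups really are, and you are defining them through a downstream effect. When an agent is too sparse to produce its effect, that proxy stops distinguishing amounts. Two classes drawn from that region can be much the same, however often you sample them.

Your "moderate" group probably contains many miRNAs already too scarce to repress. Your "scarce" group may stand out because of its target genes, as raised sets tend to have longer, GC-poorer 3′UTRs. Any true methylation contrast would shrink towards zero, and even with sixteen donors you could wrongly decide that methylation is unrelated to expression.

Rebuild the groups before recruiting. In a single profile, lowered targets suggest high abundance, but you should expect similar miRNA levels behind raised and unshifted targets. Pool your 24 families, measure their individual members in muscle by calibrated RT-PCR, and assign scarce and moderate groups from those values, adding candidates if the range is narrow. Then estimate methylation variance in a few donors, and calculate your sample size for the groups defined by measured abundance.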